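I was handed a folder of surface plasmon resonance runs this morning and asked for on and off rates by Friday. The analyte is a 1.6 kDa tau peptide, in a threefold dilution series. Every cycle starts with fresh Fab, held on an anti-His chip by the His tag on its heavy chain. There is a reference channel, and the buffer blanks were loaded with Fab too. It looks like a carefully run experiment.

That Fab weighs about thirty times as much as the peptide and hangs from one tag. Losing 1% would cost me around 30% of my maximum signal. The loaded blanks cover ordinary leakage, but binding itself seems able to release extra Fab, and no blank ever saw peptide.

So after both subtractions I'll look for humps during injection and tails below zero that deepen with dose. If there are none, global 1:1 fitting is fine. If they appear, and peptide isn't sticking to the reference, that fit would mistake departing Fab for faster dissociation and skew ka too.

In that case I'll stop each association window at its plateau and fit R = Req × (1 − exp(−kobs × t)). Regressing kobs on molar concentration gives me ka as the slope. I'll restart the clock when injection ends and fit R = A × exp(−kd × t) + offset, leaving the offset free to be negative. Then KD = kd/ka.

This fix is approximate and unvalidated, so I'll vary the windows, drop the top dose and record every exclusion. If the numbers wander, I'll request biotinylated Fab.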